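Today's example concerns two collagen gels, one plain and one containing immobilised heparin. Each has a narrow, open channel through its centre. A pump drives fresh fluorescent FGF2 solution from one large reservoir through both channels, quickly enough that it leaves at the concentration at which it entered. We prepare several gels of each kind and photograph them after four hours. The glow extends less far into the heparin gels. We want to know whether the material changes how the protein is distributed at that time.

Before comparing gradients, ask whether the surroundings could have changed the source. That is a real danger with a soaked bead, which carries a finite load. One tissue may empty its bead faster than another, or make the protein less stable, and a late image then mixes a failing supply with the properties of the tissue. You would need to measure the bead's edge and go back to times when the sources matched.

Now look at our channels. Both are continuously refilled from the same reservoir, and the concentration holds from inlet to outlet. Neither gel can run its source down. The ordinary endpoint comparison is right, so let us carry it out.

First, confirm that the images share the same settings and are unsaturated, and mask the channel.

Second, average the intensity in 10 µm strips moving outward from the wall, continuing for about 200 µm or until you reach background.

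Third, subtract the background from a matching gel without labelled protein. Scale every profile to one reference, such as the mean innermost strip of the plain gels.

Fourth, calculate the area under each profile to summarise how much signal it contains.

Fifth, describe the decay. An exponential gives a straight line when you plot log intensity against distance. A power law gives a straight line against log distance. Let the residuals choose between them, and use the same model for both materials when comparing slopes.

Finally, compare areas and slopes with confidence intervals, counting each gel as one replicate. A steeper decline in the heparin gels is an effect of the material.

Describe this as the distribution at four hours. Calling it a steady state would require successive profiles that agree, but our question did not ask for that, and the photographs we have will answer it.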